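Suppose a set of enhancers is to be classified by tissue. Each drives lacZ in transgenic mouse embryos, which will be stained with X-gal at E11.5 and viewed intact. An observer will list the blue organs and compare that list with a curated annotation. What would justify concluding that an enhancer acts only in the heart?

A hasty "heart only" could misclassify an enhancer that also works in liver. An annotation requires stain to form, be seen and be recorded, so an omission cannot prove inactivity. Some heart-annotated enhancers do stain liver, though the evidence is expert inspection and unquantified single-embryo images.

Unrecorded stain calls for another look, so rescore livers blind to annotation, trying enhancers accessible in fetal liver first. Stain might also be hidden, so section a few remaining negatives beside liver-positive and stained nontransgenic controls. If only sections reveal reporter stain, section before calling livers inactive. Otherwise, keep scoring whole mounts, liver included.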